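When we call a label specific, we mean that nobody has yet seen it mark anything else. How reassuring that is depends on where they looked.

Take CC1, an antibody for the nervous system's insulating cells. In a healthy mouse spinal cord, it does its job. Look a day after injury and, for reasons we don't understand, neurons near the wound may stain as well. You count too many insulating cells and credit them with neuronal proteins.

Or take a genetic switch built to delete genes in brown fat. Check heart, liver and muscle, and all seems well. Survey more widely, and you find it also active in a few cells of the tissue that makes cerebrospinal fluid. Each time, the exception lies outside the original search. Now try some plumbing.

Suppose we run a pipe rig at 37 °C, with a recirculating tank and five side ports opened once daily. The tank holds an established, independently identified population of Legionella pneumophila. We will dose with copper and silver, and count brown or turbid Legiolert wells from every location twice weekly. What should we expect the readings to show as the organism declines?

Notice that identity is known in one place, while a single signal speaks for it everywhere else. Any stranger giving that signal gets counted. Our tank is the healthy cord, our ports are the unexamined tissues, and other water bacteria are the unexpected cells. You might see most readings fall while one stays at the ceiling, and announce a resistant refuge.

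We can't predict which port, if any, will do this. But false positives can saturate one port's trays over and over while the tank's are genuine. So before any tray is discarded, sample random positive wells of both sizes under BSL-2 containment and run species-specific PCR. Even ten confirmations out of ten only establish, with 95% confidence, that at least 74% are real. If any fail, test the rest and recalculate from confirmed wells before you judge the dosing.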